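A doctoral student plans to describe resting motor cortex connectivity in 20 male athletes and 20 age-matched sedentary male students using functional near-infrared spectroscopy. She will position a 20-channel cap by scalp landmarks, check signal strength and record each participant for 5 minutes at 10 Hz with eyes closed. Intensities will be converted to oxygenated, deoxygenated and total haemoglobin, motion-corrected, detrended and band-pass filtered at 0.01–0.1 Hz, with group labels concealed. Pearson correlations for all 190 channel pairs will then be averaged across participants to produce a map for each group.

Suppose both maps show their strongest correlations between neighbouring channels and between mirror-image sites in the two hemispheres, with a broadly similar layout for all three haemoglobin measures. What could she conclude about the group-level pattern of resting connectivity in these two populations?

I'll trace the signal from the cortex, where slow fluctuations in activity alter blood volume and oxygenation. Light samples those changes but also crosses the scalp, picking up blood pressure waves and superficial flow. Conversion to haemoglobin keeps both contributions. Filtering leaves behind the pulse, most breathing and drift, although slow systemic fluctuations survive. Correlation then discards amplitude, and averaging suppresses whatever is peculiar to one person.

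Could five minutes leave mostly noise? With a bandwidth of 0.09 Hz, I estimate a few dozen effectively independent observations, giving an uncertainty of roughly 0.15 to 0.2 in one person's correlation. Across 20 people, that shrinks to roughly 0.04. Daily variation averages down similarly, and placement errors of perhaps a centimetre mostly blur channels that already sample a few centimetres. To invent the layout, these errors would have to rival likely contrasts of a few tenths and favour the same pairs in two independent groups. I find that implausible.

What survives averaging is anything systematic. Neighbouring channels sample overlapping tissue, and scalp circulation can be bilaterally symmetric, so both may appreciably raise correlations. However, overlap cannot link opposite hemispheres, and a global pressure wave would tend to lift pairs broadly. The similar layout in deoxygenated haemoglobin, usually less affected by scalp flow, supports a cortical contribution. Total haemoglobin adds little independent evidence because it is the sum of the other two.

I would conclude that both populations show the expected resting motor pattern of strong local and mirror-site connectivity, and that this group layout would very likely recur on another day. She can report it as haemodynamic functional connectivity, noting that the coefficients include some non-neural signal. Similar maps do not establish equal connection strengths in athletes and sedentary students, or reliable maps for individuals, but her descriptive aim is met.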